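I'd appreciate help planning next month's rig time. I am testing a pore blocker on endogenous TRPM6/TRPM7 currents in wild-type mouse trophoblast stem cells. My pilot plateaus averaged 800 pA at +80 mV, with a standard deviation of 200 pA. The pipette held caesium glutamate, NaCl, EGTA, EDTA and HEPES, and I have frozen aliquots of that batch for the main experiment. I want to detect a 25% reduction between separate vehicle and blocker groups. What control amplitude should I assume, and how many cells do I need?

Assume 800 pA and plan on about 17 usable cells per group.

Pilot amplitudes mislead when someone measures native currents without nucleotide and then adds MgATP, trusting the insensitivity reported for overexpressed channels. Endogenous TRPM6 only weakens that inhibition about twofold, so 5 mM would leave roughly 30% of the current. Your solution contains no MgATP, and you are using the same batch throughout. Your mean and variance therefore apply directly.

1. Use the frozen aliquots for both groups. Keep the bath, voltage protocol and culture conditions as they were, so that the pilot stays representative.

2. Calculate the group size. A 25% reduction is 200 pA, which equals one standard deviation. For 80% power at a two-sided alpha of 0.05, n ≈ 16 × (SD/difference)^2 gives 16, and allowing for the t distribution brings it to 17. Add a few if your pilot was small, since its SD will be uncertain.

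3. Book time for failed recordings. Divide the total of 34 by your usual success rate, so that a rate of two in three would mean about 51 attempts.

4. Fix your limits for seal quality and series resistance in advance. Randomise vehicle and blocker cells within each day, with equal solvent concentrations, to keep daily variation out of the comparison.

5. Measure at +80 mV once the current has fully developed, at around 400 seconds. The inward current is too small to be useful with divalent cations in the bath.

6. Check outward rectification in every cell. In a few extra cells, confirm that a separate high-Mg2+ internal solution suppresses the current.

7. Compare the groups with a two-sample test and report the reduction with its confidence interval. Record capacitance too, so that you can check that cell size was similar in both groups.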